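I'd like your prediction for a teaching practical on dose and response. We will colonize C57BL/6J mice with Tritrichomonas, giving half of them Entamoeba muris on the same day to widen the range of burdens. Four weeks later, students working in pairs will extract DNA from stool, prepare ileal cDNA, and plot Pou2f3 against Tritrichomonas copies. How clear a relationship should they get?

Look at where the horizontal axis comes from. It records organisms on their way out, whereas the host responds to the population it harbours. Whenever export fails to keep step with that population, individuals with quite different doses receive similar scores, and a real relationship is blurred.

Stool supplies your scores, so expect a scatter with little or no trend. The co-infected mice will probably have lower Pou2f3 at much the same copy number. Students will decide either that dose is irrelevant or that the amoeba switches off the host's response.

At this stage of a simultaneous co-infection, Tritrichomonas can decline in the cecum without declining in feces. One possible reason is that stool misses many mucus-associated protists. Cecal copies do track ileal tuft transcripts, and may account for roughly half the variation or more, although the evidence is limited and correlational.

Give each pair about 150 mg of cecal contents as well as stool from the same mouse. Have them bead-beat, heat at 95°C for five minutes, bead-beat again, and quantify against amplicon standards diluted from 10⁷ copies. Skip ileal qPCR, which often fails, and cecal succinate, which can stay high in weak responders. Ask for both plots, and have the class read the cecal one before proposing suppression or a metabolic change.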